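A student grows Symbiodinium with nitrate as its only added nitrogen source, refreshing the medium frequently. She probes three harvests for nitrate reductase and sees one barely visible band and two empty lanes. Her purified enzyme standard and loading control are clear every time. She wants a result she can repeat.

Question 1: Do the empty lanes show that the assay failed or assimilation stopped?

They show neither. During steady growth on ample nitrate, the enzyme can remain below detection.

Question 2: How should she prepare her next cultures?

She should withhold nitrogen for four days, take a baseline, then supply 500 μM nitrate in the light without ammonium. Starved cells accumulate the enzyme strongly when nitrate returns.

Question 3: When should she collect them?

She should harvest three and six hours after resupply and extract promptly, piloting these times for her strain.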